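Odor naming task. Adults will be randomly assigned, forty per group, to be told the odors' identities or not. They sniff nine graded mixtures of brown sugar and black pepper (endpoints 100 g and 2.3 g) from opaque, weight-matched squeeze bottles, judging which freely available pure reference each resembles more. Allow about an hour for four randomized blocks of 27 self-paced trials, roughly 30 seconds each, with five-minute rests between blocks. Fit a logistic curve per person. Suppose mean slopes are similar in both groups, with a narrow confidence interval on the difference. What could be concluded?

The slope measures how sharply a person's judgments switch from sugar to pepper as the mixture changes. If knowing the names sharpened that distinction, the informed group should have steeper curves.

An hour with the same two odors raises the possibility of olfactory fatigue, which could hide a benefit if it flattened everyone's curves toward guessing. However, brief sniffs spread over roughly 30-second trials, with five-minute rests, allow substantial recovery. Random ordering spreads any remaining adaptation across the mixtures, and both groups follow the same schedule. It might lower slopes slightly in both, but is very unlikely to erase a real difference between them.

Each curve rests on 108 judgments, or twelve per mixture, and the narrow interval means that the similarity is informative. The conclusion is that being told the odors' identities has little or no effect on how sharply adults discriminate these mixtures when references are available, with any average benefit unlikely to exceed the interval's upper limit.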